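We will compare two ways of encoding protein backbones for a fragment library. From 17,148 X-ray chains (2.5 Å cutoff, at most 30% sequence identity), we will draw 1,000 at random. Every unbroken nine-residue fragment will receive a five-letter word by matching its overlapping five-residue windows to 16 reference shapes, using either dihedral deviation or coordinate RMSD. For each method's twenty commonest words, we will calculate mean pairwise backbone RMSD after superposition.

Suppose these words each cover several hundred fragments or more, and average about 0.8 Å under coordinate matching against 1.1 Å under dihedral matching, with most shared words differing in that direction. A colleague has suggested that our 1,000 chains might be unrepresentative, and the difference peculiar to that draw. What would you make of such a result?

The sampling worry depends on how much a different draw could move these averages. A thousand chains should supply roughly 200,000 fragments, and the commonest words will describe helices, strands and their usual caps and turns, which recur across nearly all folds. Overlapping fragments are not independent, so the effective sample is smaller than the fragment count, but each common word should still draw on many unrelated chains. The 30% identity limit also prevents one close family from dominating.

Both methods encode the same fragments, so peculiarities of the draw will largely affect both. I would roughly expect sampling to move the average difference by hundredths of an ångström, whereas erasing your result needs 0.3 Å. Another draw might swap a few words near twentieth place, but agreement across most shared words shows that the gap does not rest merely on which words made each list.

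A separate consideration is that you judge compactness by coordinate RMSD, which is close to what one method optimises. Dihedral matching weights angular errors alike, although a small central error can swing the ends of a fragment a long way, while large compensating changes can leave its path almost unchanged. An advantage for coordinate matching is therefore expected. It is still informative, because the assignments use five-residue windows and you are testing whether they combine into consistent nine-residue shapes. It simply says nothing about which method better preserves torsion angles.

I would take the result as a real difference: for the common words, coordinate matching gives fragment groups that are tighter in three dimensions, by about 0.3 Å or 27%. That favours it for a library meant to reproduce backbone coordinates. A second random draw would be a cheap way to satisfy your colleague, and I would expect it to give nearly the same answer.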